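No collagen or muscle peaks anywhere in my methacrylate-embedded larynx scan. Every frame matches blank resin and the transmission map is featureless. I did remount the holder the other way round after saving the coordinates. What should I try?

You almost certainly scanned bare resin. Reversing the holder mirrored the sample position, so the saved coordinates probably missed the tissue. Even poorly preserved tissue usually scatters differently from resin, so this scan gives you no reason to doubt the specimen.

Discard the old coordinates and find the tissue again with the alignment camera, or measure its position from a holder edge you can locate in transmission. Run a coarse scan over the whole slice with 0.5 to 1 mm steps, finer for a mouse larynx. Map integrated low-q scattering as well as transmission, because soft tissue and methacrylate absorb similarly. Any calcified cartilage makes a good landmark. Before starting the fine map, take a few longer exposures on muscle and on ligament or perichondrium to confirm peaks and set the counting time.

Check whether the flip also moved the sample along the beam, since that changes the detector distance and your q calibration. You could instead restore the original orientation, but still verify a landmark before trusting the saved positions.

If the whole slice looks blank, inspect it under a stereomicroscope to confirm that the cut contains tissue. Trim away excess resin or recut deeper, checking a section with toluidine blue. For future mounts, stick a small piece of metal foil on one corner and photograph it, so any flip is obvious.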